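When does a blank reading mean that nothing is there? In the living mouse kidney, collecting ducts show almost no calcium signal after dye is injected under the capsule. The dye probably cannot reach them, for delivering it locally through a fine pipette reveals activity in some of their cells.

Nematodes lacking certain lipids raise the same question. A fatty acid added to their food may leave them arrested in development, although its methyl ester rescues them, possibly by entering more easily. Either experiment depends on the agent's route as well as on the biology at its destination.

**Worked case**

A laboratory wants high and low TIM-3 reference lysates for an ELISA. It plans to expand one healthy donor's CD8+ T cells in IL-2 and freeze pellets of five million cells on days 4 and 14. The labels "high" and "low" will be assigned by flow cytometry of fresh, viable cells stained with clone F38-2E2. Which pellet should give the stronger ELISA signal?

The staining antibody corresponds to the dye or dietary lipid, and the destination it misses is the cell interior. The labels will thus describe only the surface, although the ELISA receives the cells' contents too. In this system, late effectors accumulate TIM-3 internally, and surface and total levels can move in opposite directions. Expect day 14 to be labelled "low" and quite possibly to give the stronger ELISA signal, casting doubt on a sound assay.

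Closer delivery will not carry an antibody across a membrane, so these cells must be opened. Alongside the surface stain, dissolve one pellet from each harvest and immunoblot equal cell equivalents, including TIM-3-negative cells. Record surface and total values separately, and label the reference lysates by the total.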